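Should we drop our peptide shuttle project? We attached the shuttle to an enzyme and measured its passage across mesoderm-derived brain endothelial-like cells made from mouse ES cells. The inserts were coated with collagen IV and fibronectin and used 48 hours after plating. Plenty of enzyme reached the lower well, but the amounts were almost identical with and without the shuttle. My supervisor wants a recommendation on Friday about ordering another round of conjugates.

Monolayers of these mouse cells are still leaky at 48 hours and take about a week to tighten, even though many human versions peak by day 2. Both enzymes may have passed between the cells, swamping any contribution from the shuttle. On Friday, recommend a repeat before deciding.

Keep your coating, which gives about double the resistance of laminin-511. Replace the medium daily, with 10 µM retinoic acid throughout, and follow blank-subtracted resistance multiplied by area. It should climb from around 140 Ω·cm² on day 3 to 350–400 on day 7. Dose on the plateau, somewhere in days 5–10, using inserts that reach 300 Ω·cm². That guidance rests on a single line and antibody cargo, so check your own curve and include a size-matched, non-transported protein.

Divide each accumulation rate by area and donor concentration to get Papp, then apply 1/Pe = 1/Papp − 1/Pblank for the filter. If the conjugate now clearly beats the plain enzyme, pursue confirmation in vivo. If it still does not, you have a much better reason to stop.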